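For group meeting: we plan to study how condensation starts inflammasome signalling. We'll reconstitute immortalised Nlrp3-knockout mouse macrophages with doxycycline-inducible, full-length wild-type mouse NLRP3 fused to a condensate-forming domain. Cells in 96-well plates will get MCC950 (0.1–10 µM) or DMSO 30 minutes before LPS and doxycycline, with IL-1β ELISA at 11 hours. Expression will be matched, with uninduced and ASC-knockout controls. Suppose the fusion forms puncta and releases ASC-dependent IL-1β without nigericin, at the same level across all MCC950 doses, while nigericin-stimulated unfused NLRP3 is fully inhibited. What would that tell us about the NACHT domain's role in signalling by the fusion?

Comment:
The tempting reading is that condensation replaces the NACHT domain, so we should see what else could flatten the dose response. Could the drug arrive too late or fade over 11 hours? It goes in before doxycycline, so newly made protein meets it before condensing, and complete inhibition of unfused NLRP3 on the same schedule would show that it remains active. Could the ELISA be detecting precursor spilled from cells damaged by condensates? Nonspecific lysis should also occur without ASC, so the knockout argues against that. Matched expression likewise makes a simple excess of target unlikely.

The harder issue is how MCC950 works. It binds a pocket formed by several NACHT subdomains in the closed, inactive conformation and holds them together. Our nigericin control starts with protein resting in that state. The fusion has a wild-type sequence, but an added domain and very high local concentration could disrupt the resting assembly and favour the open form, in which that pocket is lost. Pretreatment cannot guarantee protection, because binding is reversible and assembly could trap each molecule as it opens. A modest shift should show up as some inhibition at 10 µM, but a large one might not.

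That leaves two opposite explanations. Condensation might gather enough pyrin domains to nucleate ASC with no work from the NACHT domain, or it might drive NACHT activation so strongly that the drug cannot restrain it. Both predict puncta, ASC dependence and unchanged IL-1β, and none of our controls separates them.

We would therefore report that the fusion signals through ASC and is insensitive to MCC950 up to 10 µM, leaving the NACHT requirement open. We can be confident of that limit without knowing which mechanism is likelier. Before claiming a bypass, we should test a nucleotide-binding-defective Walker A version of the fusion at comparable expression and puncta formation, since retained signalling there would be direct evidence that normal NACHT switching is dispensable.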